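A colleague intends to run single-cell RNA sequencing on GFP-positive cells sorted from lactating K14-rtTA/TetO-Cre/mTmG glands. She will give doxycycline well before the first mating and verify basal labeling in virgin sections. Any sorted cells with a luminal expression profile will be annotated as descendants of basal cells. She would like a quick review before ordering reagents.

The annotation does not follow from the sort. Even with perfectly basal labeling in virgins, this system produces small luminal clones in lactating mice without doxycycline, plausibly through K14 promoter activity during gestation. Those cells would be sorted too.

She should compare the GFP-positive share of all luminal cells, mouse by mouse, with that in several undosed mothers matched for genotype, parity and lactation day. Similar shares would favor leak, and only a clear excess corroborated by separate tracing would warrant "basal-derived." I recommend adding those mothers before she sequences anything.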